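A hasty reader of questionnaire totals might decide that a rubber hand's sidedness hardly matters. When a visible real hand and a rubber one are brushed together, people can feel touch on both and own both. A wrong-sided model weakens ownership but largely spares the doubled touch, so averaging the ratings can bury the change.

Summation also misleads in vision research. A flickering bar excites many of a neuron's inputs together. Their combined response conceals differences in the areas they cover, although models show that these can produce a preference for one direction of motion. Both totals obscure how their parts differ.

**Worked case**

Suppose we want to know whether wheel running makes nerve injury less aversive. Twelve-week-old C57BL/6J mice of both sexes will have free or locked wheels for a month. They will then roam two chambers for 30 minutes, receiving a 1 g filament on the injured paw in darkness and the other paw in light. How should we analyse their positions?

Each housing group contains two kinds of animal, and if only one can show the change, the mean understates it. The sexes correspond to the two ratings, or to the separate inputs. Which might fail has to be learned by observation: limited evidence indicates that control males develop avoidance under this protocol while females may not, for unknown reasons. A real benefit in males would then appear halved, and running might be dismissed.

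Establish that the test works in each sex before combining them. Total time in light can look alike despite a failure, so calculate each mouse's change in percent time in light from the first five minutes to the last five. Locked-wheel controls should favour darkness overall but move toward the light. Where they do, compare their shifts with the runners'. Pool only if both sexes pass and behave similarly, and report the effect of running as inconclusive in a sex that fails.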